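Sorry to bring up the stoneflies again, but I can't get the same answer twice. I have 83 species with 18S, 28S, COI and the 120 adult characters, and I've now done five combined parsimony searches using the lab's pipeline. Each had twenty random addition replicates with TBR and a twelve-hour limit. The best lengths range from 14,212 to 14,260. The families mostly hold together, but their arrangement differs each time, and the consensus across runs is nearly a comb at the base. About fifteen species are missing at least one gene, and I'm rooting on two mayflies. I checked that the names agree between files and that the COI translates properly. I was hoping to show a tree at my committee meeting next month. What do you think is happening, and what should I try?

Most likely the searches are stopping before they reach the shortest trees. With identical data and costs, a 48-step spread means they haven't converged, so your comb mixes trees of different quality and doesn't yet show that the base is unresolvable.

1. Check the logs for identical settings and how many replicates finished within twelve hours.
2. Search more effectively. Pool the trees from all five runs, fuse them, and add ratcheting and further TBR. For a fixed alignment, use TNT with sectorial searches, ratchet, drift and fusing. Aim to hit the same minimum independently at least five times, and take the consensus of only the shortest trees.
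3. If the pipeline uses POY, treat COI as prealigned and split the ribosomal genes at conserved regions, coding absent fragments as missing. This speeds things up considerably. Also load regions that align confidently by secondary structure as prealigned, which saves more time and limits alignment shifts that favour morphology. Rescore your old trees before comparing lengths.
4. If lengths converge but the comb remains, look for wandering taxa, starting with the fifteen incomplete species. Prune them from the saved trees and recompute the consensus, which takes minutes.
5. Prune the mayflies too and compare the trees unrooted. If they then agree, the distant outgroups are moving the root, and adding other polyneopterans from GenBank may help.

If the base still collapses, these data probably can't resolve it. For the meeting, show the strict consensus with jackknife values. Supported families on an unresolved backbone are a respectable result.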